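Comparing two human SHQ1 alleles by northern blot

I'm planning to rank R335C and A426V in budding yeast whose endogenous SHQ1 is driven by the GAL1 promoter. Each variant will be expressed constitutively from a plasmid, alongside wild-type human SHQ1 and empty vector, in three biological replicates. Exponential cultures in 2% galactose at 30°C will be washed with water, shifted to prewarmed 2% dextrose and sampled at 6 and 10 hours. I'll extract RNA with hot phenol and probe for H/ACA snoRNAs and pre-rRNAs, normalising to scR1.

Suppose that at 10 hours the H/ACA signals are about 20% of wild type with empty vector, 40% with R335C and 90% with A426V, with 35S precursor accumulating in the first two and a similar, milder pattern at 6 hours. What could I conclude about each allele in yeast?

Shq1 chaperones Cbf5, the core protein that H/ACA snoRNAs need for stability, so their levels report how well each human allele replaces it. Loss of the H/ACA RNA snR30 impairs early pre-rRNA cleavage, which explains the 35S accumulation.

Because GAL1 is strong, some yeast Shq1 will linger after the shift. Could that be making A426V look healthy? If enough remained to do the job, the empty-vector cells would look healthy too, since they start with the same supply. Instead they are already affected at 6 hours and down to 20% at 10 hours. Carryover therefore cannot explain a signal of 90%, and R335C shows that the assay resolves a partial defect.

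Assuming the replicates agree, R335C is a substantial partial loss of function, restoring only about a quarter of the gap between empty vector and wild type, too little for normal pre-rRNA processing. A426V complements at or near the wild-type level at 30°C. The ranking in yeast is wild type ≈ A426V > R335C > empty vector.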